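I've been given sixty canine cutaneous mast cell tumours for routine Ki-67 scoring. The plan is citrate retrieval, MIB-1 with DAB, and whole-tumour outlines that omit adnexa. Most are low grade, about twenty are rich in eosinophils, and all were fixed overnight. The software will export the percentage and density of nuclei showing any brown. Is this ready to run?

I notice that admission to the count rests on one criterion, though several cell types are present. Any neighbour that meets it gets counted under the target's name. In mouse colon, unusual macrophages satisfy the customary marker rule for dendritic cells and pad their numbers.

My equivalent is the eosinophils. Since they don't divide, I'd have expected dilution, but if they score positive more often than these slow-growing tumour cells, the percentage rises. Quiet, inflamed tumours would look active.

So it isn't ready. Granulocytes often stain weakly and nonspecifically on such slides, and density retains those false positives. I'll add intensity classes, with strong starting below 70 (0 darkest, 255 lightest), and adjust on inflamed slides until granulocytes fall outside that class. My main export will be strong nuclei per mm², probably less biased though not proven tumour-specific. I'll keep all class counts, and flag scores wherever inflammatory cells exceed 10% of tumour cell numbers.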